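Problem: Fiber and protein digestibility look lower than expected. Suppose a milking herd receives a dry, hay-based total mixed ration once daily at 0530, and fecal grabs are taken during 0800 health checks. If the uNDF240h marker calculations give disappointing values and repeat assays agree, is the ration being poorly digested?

Check the collection hour before blaming the ration. The marker's concentration in feces can vary on a daily cycle, and grabs from the first four hours after feeding can read below the day's average digestibility. Sampling more cows at health checks leaves that bias intact.

Resample every 2 hours for three days, making a 24-hour pool for each cow each day. Where only one daily collection is feasible, use about 1330, eight hours after feeding, as a provisional time. Leave the ration unchanged until you have recalculated from the new samples.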